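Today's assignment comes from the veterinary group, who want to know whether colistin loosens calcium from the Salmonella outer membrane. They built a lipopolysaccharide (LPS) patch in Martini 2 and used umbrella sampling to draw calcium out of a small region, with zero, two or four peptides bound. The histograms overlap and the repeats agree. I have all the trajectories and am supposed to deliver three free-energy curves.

Repeats could agree because they all froze. Calcium loss can immobilize Martini 2 LPS sugars, ions and water, and colistin triggers this at milder depletion, potentially reversing its apparent effect.

For every window, I'll average separate lateral density maps of calcium, core sugars and headgroup water over the final microsecond. I'll also calculate lipid A phosphate root mean square fluctuations. Sharp spots, especially in water, plus fluctuations below the unbiased, peptide-free baseline indicate freezing. I'll compare curves only where every loading stays mobile. That precaution is unvalidated, so I'll check the direction atomistically.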